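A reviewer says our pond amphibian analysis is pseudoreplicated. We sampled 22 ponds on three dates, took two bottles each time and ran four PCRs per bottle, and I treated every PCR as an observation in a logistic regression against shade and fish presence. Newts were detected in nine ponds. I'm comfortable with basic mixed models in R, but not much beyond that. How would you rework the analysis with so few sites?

I'd make the pond the unit of analysis. The reviewer is right, because shade and fish vary between ponds, so your 528 PCRs represent 22 independent sites.

1. Collapse the data to one row per pond, with newts detected or not. State your positivity rule, and check whether requiring two positive PCRs changes anything.

2. Fit a Firth logistic regression, which copes with small samples and with separation, such as newts never occurring alongside fish. With the logistf package, use `logistf(detected ~ shade + fish, data = ponds)`, keeping shade continuous if measured that way.

3. Nine positive ponds barely support two predictors, so skip interactions and model selection, and show each predictor alone too. Report odds ratios with profile likelihood intervals, which will be wide.

4. Use the replicates to report how many visits, bottles and PCRs were positive in those nine ponds. If detection per visit is around 70%, three independent visits miss only about 3% of occupied ponds.

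If many ponds were positive only once, add a simple occupancy model in unmarked, using dates as repeat surveys and constant detection, provided all fell within one breeding season. A binomial mixed model with bottles nested in visits within ponds also addresses the pseudoreplication, but it mixes presence with DNA concentration and may fit poorly with thirteen all-negative ponds.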